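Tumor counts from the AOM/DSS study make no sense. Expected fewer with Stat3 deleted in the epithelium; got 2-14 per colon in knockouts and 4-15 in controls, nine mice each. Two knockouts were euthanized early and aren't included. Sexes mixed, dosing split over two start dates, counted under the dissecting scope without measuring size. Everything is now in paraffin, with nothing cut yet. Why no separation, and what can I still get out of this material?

My best bet is that variation from sex and start date is masking an effect that counts alone capture poorly. Epithelial Stat3 loss is expected to reduce tumor size as well as number, and nine mice per group gives little power with that spread. The other serious possibility is that the knockout tumors grew from cells that escaped deletion, as these would have a strong advantage. Stat3 loss also worsens DSS injury, so your two exclusions may have been the most affected mice.

The blocks can address most of this, and I'd work in this order.

1. Plot counts by sex, start date and cage, alongside weight loss during DSS. Fit a negative binomial model with genotype, sex and start date, and report the confidence interval, which may still include a substantial reduction.
2. Cut H&E sections at matched levels, roughly 200 µm apart, saving unstained sections at each level so you don't lose small lesions by refacing.
3. Stain for total Stat3 and phospho-Stat3 (Tyr705), using stromal and immune cells as internal positive controls. This is the most decisive test. Positive tumor epithelium beside negative normal crypts indicates escape, while patches of positive crypts suggest mosaic deletion and uniform staining suggests a genotyping error. Check that the total Stat3 antibody doesn't recognize a residual product of your allele. If staining is ambiguous, try recombination PCR on microdissected tumors.
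4. Have someone blinded to genotype score tumor area, dysplasia and colitis. Lymphoid follicles and inflammatory polyps can pass for tumors under a dissecting scope and could have inflated the knockout counts.
5. Add Ki67 and cleaved caspase-3, comparing Stat3-negative tumors with control tumors.

Report both early euthanasias with their timing and cause, and examine their colons if you kept them.

If you find escape, look up your Villin-Cre line, since Tg(Vil1-cre)20Syr can delete patchily and JAX 021504 may be more complete. This varies by allele and colony, so stain untreated knockout colons from either driver before breeding another cohort.

If the tumors are truly Stat3-negative and similar in size and grade, accept that this cohort shows no detectable protection. For a repeat, use around 15 littermates per group, balanced by sex and start date, pilot a lower DSS dose, and photograph each opened colon beside a ruler.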